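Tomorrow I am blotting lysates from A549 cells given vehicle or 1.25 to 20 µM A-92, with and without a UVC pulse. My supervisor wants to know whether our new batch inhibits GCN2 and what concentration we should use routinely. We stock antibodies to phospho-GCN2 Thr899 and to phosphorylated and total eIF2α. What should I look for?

Look at phospho-eIF2α (Ser51) divided by total eIF2α. Your routine concentration is the lowest one that holds irradiated cells near the unirradiated vehicle value without pushing drug-only cells above it.

Don't reject the batch or add more because Thr899 stays dark. That autophosphorylation can continue when eIF2α phosphorylation is already blocked, and trying to erase it can take you to doses where A-92 itself raises phospho-eIF2α.

Not every lab sees the same pattern, so confirm your choice by checking that GCN2 knockdown suppresses the UVC response similarly in your A549 cells.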